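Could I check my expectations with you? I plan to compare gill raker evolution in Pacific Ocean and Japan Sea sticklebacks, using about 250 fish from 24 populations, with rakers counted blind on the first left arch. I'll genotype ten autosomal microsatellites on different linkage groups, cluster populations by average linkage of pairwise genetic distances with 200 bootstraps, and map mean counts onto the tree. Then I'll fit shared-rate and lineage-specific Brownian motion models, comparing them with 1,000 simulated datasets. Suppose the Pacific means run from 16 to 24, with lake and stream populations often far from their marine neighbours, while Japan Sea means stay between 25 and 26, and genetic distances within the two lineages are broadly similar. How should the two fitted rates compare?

A Brownian rate is essentially squared trait change divided by branch length. Pacific means span eight rakers, suggesting a standard deviation of roughly 2 to 2.5, while Japan Sea means span one, suggesting roughly 0.3 to 0.4. Over similar genetic distances, that implies a variance ratio of very roughly 30 to 60.

The branching order from ten microsatellites will be uncertain and could change with the distance metric. To erase such a contrast, however, the tree would have to make the relevant Japan Sea branches tens of times shorter, or arrange the Pacific populations so that nearly all their change fell on a few long branches. Similar genetic distances argue against the first, and repeated large differences between freshwater populations and their marine neighbours argue against the second. Microsatellite saturation and freshwater drift can distort the relation between distance and time, but are unlikely to do so tens of times more in one lineage. Refitting across the bootstrap trees should move the ratio without reversing it.

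Sampling noise matters more for the smaller rate. With about ten fish per population and an assumed within-population standard deviation of 1 to 1.5 rakers, each mean has a standard error of roughly 0.3 to 0.5. That could account for the entire Japan Sea spread, but only a few percent of the Pacific variance. It therefore tends to inflate the Japan Sea rate and understate the contrast, particularly across any nearly zero-length branches. Including standard errors in the fit addresses this.

The Pacific rate should be much higher, probably by a factor of some tens, and the simulations should favour the lineage-specific model. The direction is much more secure than the exact multiple, because the Japan Sea rate may be barely distinguishable from zero. Both rates are expressed per unit of genetic distance.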